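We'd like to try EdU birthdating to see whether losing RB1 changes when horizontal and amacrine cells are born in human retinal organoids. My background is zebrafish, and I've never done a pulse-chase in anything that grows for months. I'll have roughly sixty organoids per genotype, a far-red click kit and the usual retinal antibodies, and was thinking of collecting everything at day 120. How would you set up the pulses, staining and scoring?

Day 120 works, with separate cohorts each pulsed once.

1. Pulse ten organoids per genotype at days 40, 50, 60, 70 and 85, using 5 µM EdU for 24 hours, then wash thoroughly. Use the spares to pilot toxicity.
2. Fix three per cohort after a week, since later death could mimic fewer births.
3. Click cryosections first, then stain for AP2α (mainly amacrine) with Ki67, and separately ONECUT1 or strong PROX1 (horizontal) with CRX. RB1-deficient cone precursors can express both horizontal markers, so confirm CRX labels them and exclude CRX-positive cells. Here, Ki67 needs a fifth channel or a repeat panel omitting EdU.
4. Score blind the fraction of each type that is brightly EdU-positive and, where co-stained, Ki67-negative. Plot against pulse day, with organoids as replicates, ideally across three batches.

RB1-deficient cells may keep dividing after specification, diluting EdU, so a later birthdate could mean delayed cell cycle exit. Add cleaved caspase-3 on adjacent sections to check for selective loss.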